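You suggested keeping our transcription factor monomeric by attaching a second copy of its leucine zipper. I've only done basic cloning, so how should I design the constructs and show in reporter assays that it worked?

Attach the second zipper at the end nearest the native one, using a flexible Gly-Ser linker. Leucine zippers usually pair in parallel, so the linker must span the zipper's length. Try 25 and 40 residues. Order the additions as synthetic fragments with different codons from the original, to avoid recombination, and insert them by Gibson assembly.

Use the same vector and tag throughout, and include these controls:

- Wild type defines full activity.
- A mutant with its native zipper disrupted shows how a monomer behaves.
- A fusion with the added copy scrambled should regain activity. Keep the linker and amino acids, but shuffle the zipper to break its seven-residue hydrophobic repeat. Changing three or four core leucines to Asp or Glu is a second option. Even a single swap that breaks the normal dimer may still bind when tethered beside an intact zipper.

In 24-well HEK293T cultures, transfect 200 ng firefly reporter, 10 ng Renilla and 5, 20 or 100 ng construct, topping up to 500 ng with empty vector. Include empty vector alone and a reporter with mutated binding sites. Read triplicates at 24 to 48 hours, on three separate days.

Success means the fusion resembles the monomer while the scrambled fusion resembles wild type, with comparable Western signals and nuclear staining. If the scramble also inhibits, try another scramble and the linker alone to separate accidental binding from damage caused by fusion. Reporters can't prove the fusion is monomeric, so also test for lost co-immunoprecipitation between differently tagged copies. If both linkers fail, the native zipper mutant is the simpler route to a monomer.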